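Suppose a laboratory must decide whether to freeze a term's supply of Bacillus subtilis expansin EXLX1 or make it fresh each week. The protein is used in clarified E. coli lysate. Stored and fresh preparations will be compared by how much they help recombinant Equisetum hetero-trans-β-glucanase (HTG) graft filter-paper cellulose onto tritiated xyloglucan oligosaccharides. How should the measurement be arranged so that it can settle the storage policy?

A storage comparison needs conditions in which active expansin gives a clear signal. HTG's own optimum, pH 5.5, is a poor choice because expansin stimulates it little or not at all there, for unknown reasons. Fresh and ruined preparations could look alike. Stimulation is moderate at pH 6–6.8 and strongest at 4.5, so run the comparison at 4.5.

Include bovine serum albumin in every reaction to control for general protein effects. Pair each preparation with empty-vector lysate that has been handled and stored identically, since a buffer control would credit lysate or glycerol effects to expansin. Run triplicates, subtract inactive-HTG blanks, and divide the cellulose-bound counts with expansin by those with its control. A ratio reproducibly above 1 shows stimulation.

Ranking requires a further step. Stimulation rises with dose at pH 6, but you must first check that counts track dose at 4.5. Once they do, try reading the stored material's activity from a dilution curve of fresh lysate run alongside. Base the storage policy on that comparison at pH 4.5.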